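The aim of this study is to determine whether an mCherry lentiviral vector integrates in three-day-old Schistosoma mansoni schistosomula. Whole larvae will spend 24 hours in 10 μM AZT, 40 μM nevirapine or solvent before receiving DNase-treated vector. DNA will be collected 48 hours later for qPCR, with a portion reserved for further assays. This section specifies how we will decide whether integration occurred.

A quick reading would score equal drug and solvent signals as failed transduction. We expect approximate equality even with integration, because intact schistosomula can be insensitive to both drugs in this assay, although nevirapine requires no activation. The decision will therefore rest on two other criteria.

First, the signal must depend on active vector. An added group will receive a matched dose kept at 65°C for two hours, and its early and late cDNA must be near background. We will preamplify from vector to host retrotransposons using two independent anchor sets, then divide preamplified copies by copies in equally diluted, unamplified DNA. This ratio must be clearly higher with active vector.

Second, sequencing must recover junctions in which the long terminal repeat's terminal CA directly adjoins at least 30 uniquely mapped host bases, at mapping quality 30. Failure on either criterion will prompt a search for residual plasmid or unintegrated DNA.

Because drug insensitivity has little independent confirmation, we will report the inhibitor arms descriptively and check the same reagents in mammalian cells.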